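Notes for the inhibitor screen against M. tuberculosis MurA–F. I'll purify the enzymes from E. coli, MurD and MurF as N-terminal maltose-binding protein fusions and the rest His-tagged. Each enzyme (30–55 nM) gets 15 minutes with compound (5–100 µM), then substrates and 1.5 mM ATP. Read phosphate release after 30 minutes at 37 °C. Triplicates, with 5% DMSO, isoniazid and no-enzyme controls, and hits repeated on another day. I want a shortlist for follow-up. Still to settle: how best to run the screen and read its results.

I'll screen the enzymes as purified, keeping the MurD and MurF fusions, and shortlist compounds that give reproducible, dose-dependent inhibition. Phosphate release suits MurA and MurC–F. MurB releases none itself, so I'll follow its NADPH consumption at 340 nm or couple it to excess MurC.

Maltose-binding protein is bulky, at about 42 kDa, but it is a separate folded domain on a linker. To hide a substrate-site inhibitor, it would have to block a cleft that still admits ATP and a large UDP-linked precursor. If the fusions turn over well, that is unlikely. Each compound is also compared with the same fusion in DMSO, so any effect of the tag on baseline activity divides out. Cleaving it before screening is unnecessary.

I'll set enzyme levels so that product formation remains linear for 30 minutes, with substrates near their Km where practical and phosphate-free buffer throughout. MurA takes its phosphate from PEP and needs no ATP. For the ligases, 1.5 mM ATP will make ATP-competitive compounds look weaker, so potencies apply to these conditions. Including about 0.01% Triton X-100 will limit inhibition by aggregates.

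For each plate, I'll subtract the no-enzyme blank and express activity relative to 5% DMSO, aiming for Z′ above 0.5. Isoniazid is a negative control because it does not target these enzymes. EDTA can define full inhibition of the ligases. Fosfomycin is unsuitable for this MurA, which has aspartate in place of the reactive cysteine.

A reasonable hit threshold is at least 50% inhibition at 50 µM on both days. I'll check those compounds against a phosphate standard for readout interference, then rank them by IC50, noting any that inhibit several Mur enzymes. The best will go forward to mechanism and whole-cell testing.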